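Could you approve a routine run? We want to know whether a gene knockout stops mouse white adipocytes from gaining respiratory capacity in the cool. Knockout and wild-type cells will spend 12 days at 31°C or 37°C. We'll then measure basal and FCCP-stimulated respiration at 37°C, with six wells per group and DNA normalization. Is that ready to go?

Not yet, because cells with different histories are all being judged under conditions native to only some of them. Whatever sits furthest from its working range tends to be underrated. Enzymes that soften plant tissue show this well: a capable one can look almost inert when the buffer shared with its rivals is far from its preferred pH.

Your assay temperature is that buffer. If it hides the wild type's gain, the knockout will have nothing visible to lose, and you could wrongly dismiss the gene.

In cool-adapted adipocytes, the raised FCCP maximum seen at 31°C can disappear at 37°C, for reasons still unresolved. The roughly 2.5-fold basal increase survives, so matching maxima falsely suggest that reserve has been spent. Run all four groups at both 31°C and 37°C. Equilibrate for about 90 minutes without CO2, titrate FCCP from a starting point of 1 µM, and subtract the rotenone/antimycin-resistant rate. Confirm the wild-type gain at 31°C, then ask whether the knockout reduces it.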